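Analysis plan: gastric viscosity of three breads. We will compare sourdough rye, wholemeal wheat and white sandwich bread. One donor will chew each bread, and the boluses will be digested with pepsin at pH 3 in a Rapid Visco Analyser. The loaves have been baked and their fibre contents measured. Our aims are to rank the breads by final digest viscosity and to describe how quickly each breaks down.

The samples enter the cup as cohesive lumps in thin liquid. With a smooth wall, the paddle can carry them around unmixed, so readings would poorly represent the digest.

We will therefore attach three vertical plastic baffles (1 × 1 × 50 mm) at 120° intervals, giving the lumps stationary edges to break against. The standard paddle will be retained, with about 1 mm clearance. A pilot will confirm that it turns freely, carries no lump, and that the attachments withstand warm acid.

After discarding the donor's first three boluses, we will determine bolus dry matter for each bread. Sample mass in grams will be 3.1 divided by that fraction. Samples will be brought to 25% solids with water, then diluted 1:1 with acidified gastric fluid containing pepsin. Randomised triplicates will run for 120 minutes at 37 °C and 120 rpm, logged every second.

Final baseline viscosity will rank the breads, with values treated as comparative because baffles change the calibrated geometry. Spikes, probably from caught fragments, will remain unsmoothed, and the time they cease will indicate relative disintegration speed.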